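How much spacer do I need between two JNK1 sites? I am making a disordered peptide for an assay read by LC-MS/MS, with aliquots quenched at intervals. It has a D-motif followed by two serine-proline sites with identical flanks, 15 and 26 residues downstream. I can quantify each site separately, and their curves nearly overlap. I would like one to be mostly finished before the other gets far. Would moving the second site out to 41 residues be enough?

**Best answer:** Probably not. Tethering suggests that nearer sites should win, but JNK1 is fairly insensitive to spacing from about 13 to 43 residues downstream. Your curves probably overlap because the sites have the same acceptor and flanks. That is a property of the reaction, whichever instrument reads it.

Leave the spacing alone and change the intended late site to threonine, keeping its proline. Serine is the faster acceptor. Keep your matched flanks, since a favourable context can make a threonine outrun a serine. Avoid moving the site upstream of the motif, where it may never finish.

Correct for differences in ionisation response, fit each occupancy to p(t) = 1 − exp(−kt), and calculate r = k_fast/k_slow. When the early site reaches 90%, the late one will be at 1 − 0.1^(1/r). That is 68% for r = 2 and 21% for r = 10.

Results from other labs are mixed, so this may not hold for your peptide. Check by making the opposite serine/threonine arrangement and seeing whether the order reverses.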